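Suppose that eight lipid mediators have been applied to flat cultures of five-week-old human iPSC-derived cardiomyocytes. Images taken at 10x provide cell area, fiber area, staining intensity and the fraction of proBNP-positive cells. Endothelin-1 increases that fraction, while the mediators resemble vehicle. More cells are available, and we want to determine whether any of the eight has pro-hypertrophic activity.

Start with how each number arises. Signaling raises NPPA and NPPB mRNA, but a cell scores proBNP-positive only when its protein signal crosses a cutoff. A roughly twentyfold induction can register while a two- to fivefold induction disappears.

Area additionally requires structural change. Even endothelin-1 may brighten fibers by a third while detected fiber area falls by a fifth and cell area stays constant. Neither negative therefore establishes inactivity, and all eight mediators need transcript measurements.

PCR approximately doubles its product each cycle, so starting abundance is proportional to 2^−Cq. Correcting for input gives:

ΔCq = Cq target − (Cq ACTB + Cq 18S)/2

Fold change = 2^−(ΔCq treated − ΔCq vehicle)

Measure both genes after 24 hours at nontoxic doses without serum, ideally across four or five differentiations. Conclude inactivity only when endothelin-1 and a moderate control, 10 nM bryostatin-1, respond and both upper confidence limits fall below a threshold derived from vehicle scatter.

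Induction does not prove enlargement. The imaging behavior is also thinly documented, so compare both readouts using your own controls.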